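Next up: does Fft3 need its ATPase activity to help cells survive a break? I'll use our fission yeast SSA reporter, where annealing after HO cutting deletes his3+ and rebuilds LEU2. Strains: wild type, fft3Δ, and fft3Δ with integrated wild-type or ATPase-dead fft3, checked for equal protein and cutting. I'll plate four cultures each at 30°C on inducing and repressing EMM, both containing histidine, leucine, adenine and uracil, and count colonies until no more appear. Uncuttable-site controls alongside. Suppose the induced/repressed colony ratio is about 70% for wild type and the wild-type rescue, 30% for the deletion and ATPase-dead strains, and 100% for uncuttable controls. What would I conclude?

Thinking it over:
The ATPase-dead strain looks like the deletion, but I should check that a missing colony really means a failure to survive. Repair changes the cells' nutritional needs, since they lose his3+ and gain LEU2. On selective plates, successful repair could end in starvation as histidine ran out. Both my media supply histidine and leucine, though, so the starting cells and their repaired descendants can each grow.

Could the mutants just be slow? Less efficient resection might hold them in checkpoint arrest longer, and a count on a fixed day would mistake that delay for death. I'm counting until no new colonies appear, which covers it. Each strain is also normalized to its own repressed plating, and the uncuttable controls at 100% argue against harm from the inducing medium or HO expression itself.

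I also need to think about when the cut arrives. If induction lags after plating, a cell may divide first, and any one surviving descendant can found the colony. That would make my ratios overestimate survival per break. With equal cutting, however, it would tend to hide a repair defect, and I can't see it readily creating one that disappears with wild-type rescue. Continued HO expression shouldn't keep attacking successful SSA products, because the deletion removes the site. Rare survivors that mutate the site by end joining would likewise add colonies without explaining the mutants' deficit.

Finally, the dead protein might fail because there is too little of it or because integration compromises expression. Equal protein levels and full rescue by the integrated wild-type copy answer both concerns. It also does no worse than the deletion, so I have no sign of additional harm from a stalled remodeler.

Assuming the four cultures agree, I'd conclude with considerable confidence that Fft3 needs its ATPase activity to promote survival after this break, with the inactive protein providing no detectable benefit. That leaves the affected repair step open, and I'll run the experiment as planned.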